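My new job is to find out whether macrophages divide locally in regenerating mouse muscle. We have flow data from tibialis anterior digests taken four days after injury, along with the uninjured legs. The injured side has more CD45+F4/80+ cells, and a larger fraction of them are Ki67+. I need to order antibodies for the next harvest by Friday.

I need to know who is cycling first. Monocyte-derived dendritic cells also express F4/80, and in cold brown fat, transcripts suggest that dendritic cells do most of the dividing while macrophages accumulate. Muscle may differ, so I must test it afresh.

I will exclude eosinophils and monocytes, gate CD64+MerTK+ macrophages, and identify CD11c+MHCII+ dendritic cells in what remains. Each subset gets its own count and two-hour EdU measurement. I will claim macrophage proliferation only if the increase survives removing dendritic cells. For now, our result concerns "F4/80+ myeloid cells".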